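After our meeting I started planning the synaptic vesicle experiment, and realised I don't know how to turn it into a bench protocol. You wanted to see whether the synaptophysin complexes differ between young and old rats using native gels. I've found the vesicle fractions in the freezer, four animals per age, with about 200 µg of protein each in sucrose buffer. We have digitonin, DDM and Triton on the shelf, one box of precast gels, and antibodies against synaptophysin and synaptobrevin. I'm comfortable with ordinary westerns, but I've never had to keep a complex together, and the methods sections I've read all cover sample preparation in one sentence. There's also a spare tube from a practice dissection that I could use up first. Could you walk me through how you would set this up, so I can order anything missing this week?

Use the practice tube to choose a detergent condition, then compare all eight animals on one blue native gel. First check your precasts, as you need native Bis-Tris gradient gels, ideally 4 to 16%. Order those if necessary, plus matching running and sample buffers, Coomassie G-250 additives, native markers, protease inhibitors and PVDF.

1. Thaw the practice sample on ice and measure its protein. Sucrose is fine, but if it is below about 1 mg/ml or salty, pellet at 200,000 g for two hours and resuspend in native sample buffer.

2. Solubilise 10 µg portions in 20 µl of sample buffer with inhibitors, trying 0.5, 1 and 2% digitonin, and 0.5 and 1% each of DDM and Triton. I would bet on digitonin, although synaptophysin and synaptobrevin also coprecipitate from Triton. Include an SDS-treated portion as a dissociated control.

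3. Leave for 30 minutes on ice, then spin at 20,000 g for 30 minutes at 4 °C. Add G-250 to the supernatant at a quarter of the detergent concentration. Do not heat or vortex.

4. Split each sample between two lanes, one per antibody. Run cold at 150 V for about two hours, reducing the cathode dye from 0.02 to 0.002% a third of the way down.

5. Transfer to PVDF, fix in 8% acetic acid for 15 minutes, air dry and mark the ladder. Destain with methanol, rinse and probe normally.

6. Choose a condition giving a sharp band that both antibodies recognise and SDS abolishes. Run the eight animals with ages alternating and identical protein, detergent and volume, then repeat.

Quantify each complex as a fraction of its lane's synaptophysin signal, treating animals as replicates, and check total levels by ordinary western. Confirm the association by co-immunoprecipitation. If nothing survives, crosslink intact vesicles with about 0.5 mM DSP in amine-free buffer and use nonreducing SDS gels.

Aliquot at first thaw and check that both ages have similar storage histories, since freezing can affect this interaction.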